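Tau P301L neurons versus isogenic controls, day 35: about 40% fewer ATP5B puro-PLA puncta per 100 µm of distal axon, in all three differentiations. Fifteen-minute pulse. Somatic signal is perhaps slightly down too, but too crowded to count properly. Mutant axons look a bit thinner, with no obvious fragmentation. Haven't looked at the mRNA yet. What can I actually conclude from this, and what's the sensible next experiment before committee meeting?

You can say that mutant distal axons reproducibly show less nascent ATP5B signal per unit length. You can't yet call it ATP5B-specific or axon-specific, and thinner axons could explain much of it: a 23% smaller diameter means 40% less volume. If the cell bodies also saw puromycin, some signal may have come from them within 15 minutes, so reduced somatic synthesis or transport could contribute.

First, renormalise your existing images to axonal area or estimated volume. Then run one experiment on sister cultures:

- Stain for total puromycin incorporation in axons and somata, since a similar drop would suggest generally reduced translation.
- Do ATP5B smFISH. Fewer axonal transcripts with normal somatic levels suggest impaired localisation, while unchanged numbers point towards translation or delivery from the soma.
- Repeat the PLA in chambers with a five-minute pulse to the axons only, including anisomycin and no-puromycin controls. Keep the somatic side fuller and check that it stays unlabelled. Crossover may be small for ATP5B, which a matching soma-only pulse will test.

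If time is tight, prioritise the puromycin stain while the probes ship. Show the committee each differentiation as a paired point.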